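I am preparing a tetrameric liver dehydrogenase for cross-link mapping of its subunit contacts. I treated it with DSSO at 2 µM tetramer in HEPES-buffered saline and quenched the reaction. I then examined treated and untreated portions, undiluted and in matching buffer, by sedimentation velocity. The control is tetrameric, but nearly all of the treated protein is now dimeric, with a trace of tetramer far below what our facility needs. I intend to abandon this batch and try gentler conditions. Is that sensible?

Yes, make a new batch. Apparent breakup after DSSO deserves a second look when the evidence comes from a native gel, because electrophoresis can separate a modified complex that holds together in solution. Your dimers were measured free in solution, at the working concentration, alongside an intact control. The dissociation is real, and there is too little tetramer to rescue.

Set up small reactions with a descending series of DSSO concentrations and a shorter incubation. Keep the amount of DMSO constant, and include a solvent-only sample that also receives the quencher, in case either additive is responsible. Assess the products by sedimentation as before, and use reducing and nonreducing SDS gels with untreated controls to confirm that cross-links have formed. Scale up a condition that preserves the tetramer while giving detectable linking, and then digest it. Some monomer can remain on the SDS gel.

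Digesting the present batch would mainly describe the dimers, which would leave your question about the complete assembly unanswered.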